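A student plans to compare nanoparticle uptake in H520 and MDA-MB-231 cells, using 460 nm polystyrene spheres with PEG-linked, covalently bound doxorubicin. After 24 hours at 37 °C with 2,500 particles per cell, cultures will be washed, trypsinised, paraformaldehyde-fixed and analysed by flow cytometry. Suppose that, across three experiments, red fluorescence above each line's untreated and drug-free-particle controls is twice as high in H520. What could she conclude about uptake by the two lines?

My first thought is that a cytometer counts particles on a cell as readily as particles inside it. Polystyrene can adhere to membranes, and doxorubicin adds some stickiness. However, PEG reduces adhesion, washing removes loose particles, and trypsin strips many of the proteins holding the rest. After 24 hours at 37 °C, internal particles have also had ample time to accumulate. To explain the whole difference, about half the H520 signal would have to be external, with almost none outside MDA-MB-231. Some residue is likely, but that much seems improbable.

Next I wonder whether a particle is equally bright in both lines. Free doxorubicin can be pumped out or quenched by DNA, but covalent attachment largely keeps it with the bead. Paraformaldehyde can react with its amino group, but leaves the fluorescent ring system essentially intact and does not dissolve polystyrene. Fixation also reduces differences in endosomal pH, while each line's controls account for fixation background and bead scatter. I see no good reason for a twofold brightness difference.

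Finally, incomplete trypsinisation could leave the more cohesive H520 cells in pairs, inflating fluorescence per event. Most events would need to be doublets to double it, and ordinary singlet gating deals with that.

I would conclude that H520 accumulates roughly twice as much of these particles per cell over 24 hours, most likely through greater net uptake. That does not establish a faster endocytic rate or greater nuclear drug delivery. Confocal sections with a membrane stain would directly confirm the internal location.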